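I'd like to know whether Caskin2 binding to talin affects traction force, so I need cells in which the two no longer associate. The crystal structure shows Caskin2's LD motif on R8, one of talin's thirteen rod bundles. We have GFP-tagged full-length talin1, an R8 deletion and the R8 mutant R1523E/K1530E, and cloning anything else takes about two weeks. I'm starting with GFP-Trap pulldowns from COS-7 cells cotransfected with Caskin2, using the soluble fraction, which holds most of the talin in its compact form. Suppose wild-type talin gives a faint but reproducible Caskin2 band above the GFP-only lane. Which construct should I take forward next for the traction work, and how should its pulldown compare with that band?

The traction experiment needs cells in which Caskin2 and talin do not associate at adhesions, where talin is open and under load. The pulldown mostly samples compact, soluble talin, so a faint wild-type band may represent only the binding available in that state. Its reproducibility above GFP alone argues against simple bead background, and its weakness is unsurprising.

The crystal structure shows that R8 can bind the LD motif, but not that it is the only bundle that can. LD motifs are short helices that dock on helical bundles, and talin has twelve others, some masked in the compact form. An R8 mutant could therefore lose the faint band and still bind Caskin2 once talin opens in the cell.

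The R8 deletion carries a further risk. Removing a bundle could loosen autoinhibition and expose other sites, so its band might persist or even strengthen. It also changes a rod that transmits force. R1523E/K1530E is structurally gentler, but it leaves any other sites intact and alters a surface used by partners such as DLC1, which regulates RhoA and hence contractility. A traction change with either construct would be hard to attribute to Caskin2.

Altering the Caskin2 side should remove LD binding to whichever bundles accept it, while leaving talin's mechanics and other partners alone. A second contact elsewhere in Caskin2 is possible, but nothing given points to one. Two weeks of cloning is a small cost against uninterpretable traction measurements.

I would clone Caskin2 with its LD motif deleted and take that forward with wild-type talin, comparing it with wild-type Caskin2 in cells lacking the endogenous protein. At matched input and talin recovery, I expect its band to fall below the faint wild-type band to the GFP-only level. Because losing a faint band is weak evidence, my one check would be proximity ligation with talin at adhesions, comparing the two Caskin2 versions. I am fairly confident this is the right construct, and only moderately sure that the association will disappear completely.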